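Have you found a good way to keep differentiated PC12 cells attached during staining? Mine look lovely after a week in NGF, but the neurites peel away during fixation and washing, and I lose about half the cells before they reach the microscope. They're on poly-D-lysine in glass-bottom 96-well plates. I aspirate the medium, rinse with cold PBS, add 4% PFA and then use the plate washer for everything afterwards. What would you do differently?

The biggest gains will come from dropping the cold PBS rinse and the plate washer. Cold, calcium-free buffer loosens live neurites, and the washer then peels the network off.

1. Fix without rinsing. Add an equal volume of warm 8% PFA in PBS straight to the medium, giving 4%, and leave it for 15 to 20 minutes at room temperature. Including sucrose at 4% final helps preserve neurites.
2. Wash by hand with a multichannel, dispensing slowly down the wall. Always leave about 50 µl behind, since the passing meniscus tears cells off. Do four or five exchanges of 150 µl, and allow for the residual volume when diluting antibodies.
3. Permeabilize with 0.1% Triton for 5 to 10 minutes, and keep the plate off the shaker.
4. For the next plating, add laminin at 10 µg/ml for two hours at 37°C over well-rinsed poly-D-lysine, and don't let it dry. PC12 cells grip polylysine-coated glass poorly. Collagen IV is a good alternative.
5. Seed sparsely enough to avoid a connected mat, around 3,000 to 5,000 cells per well, and feed by half changes.

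Check a few wells under phase contrast after each step to see where any remaining loss happens. If they still lift, switch to optical polymer-bottom plates with the same coating, which usually hold cells better than glass.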